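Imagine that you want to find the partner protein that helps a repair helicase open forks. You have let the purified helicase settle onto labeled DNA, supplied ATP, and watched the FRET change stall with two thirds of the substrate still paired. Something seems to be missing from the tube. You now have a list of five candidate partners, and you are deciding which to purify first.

Your whole search assumes that the helicase cannot do better alone, so spend an afternoon testing that. Merely letting an enzyme meet ATP first can roughly double its plateau. We know this from only one helicase, which is why you run both orders. Preincubate with ATP and magnesium and add DNA last, then preincubate with DNA and add ATP last. Keep times, temperature and final concentrations equal, and compare the plateaus. If the shortfall largely disappears, so does your evidence for a missing partner. If it remains, check reannealing and enzyme activity before purifying candidates.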